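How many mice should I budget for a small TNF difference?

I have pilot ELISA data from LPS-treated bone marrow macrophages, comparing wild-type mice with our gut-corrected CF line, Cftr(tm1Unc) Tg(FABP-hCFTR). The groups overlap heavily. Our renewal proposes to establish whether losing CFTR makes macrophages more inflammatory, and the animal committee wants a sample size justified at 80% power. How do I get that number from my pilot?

Most people would put the pilot difference and standard deviation into a power calculator. Here that would buy a precise comparison between two groups that both express CFTR. Macrophages from your line transcribe the human rescue gene, despite its intestinal promoter, at roughly the normal level of mouse Cftr. Functional rescue has not been proven, but the likely bias is toward seeing nothing. Extra animals cannot remove it, and neither can controls carrying the same transgene.

Budget for different donors first.

1. Obtain Cftr-null mice that have no rescue transgene, with wild-type littermates. If bowel obstruction rules them out, use LysM-Cre deletion with Cre-matched controls, and measure how complete the deletion is.
2. Test DNase-treated RNA from the differentiated macrophages for the disrupted mouse region and, separately, for human CFTR. Include wild-type macrophages, CFTR-positive human epithelial cells, and reactions without reverse transcriptase.
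3. Confirm protein loss with an antibody that binds both species' CFTR.
4. Run a new pilot, and calculate your sample size from its between-mouse variation and the smallest difference you care about.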